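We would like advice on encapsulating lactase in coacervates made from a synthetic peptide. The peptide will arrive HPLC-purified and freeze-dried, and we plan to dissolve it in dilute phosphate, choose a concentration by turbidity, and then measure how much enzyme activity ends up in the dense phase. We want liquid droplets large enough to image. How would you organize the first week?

The usual approach is to add peptide until the mixture is very cloudy, but that assumes a faint sample always holds too little. One protein fragment, at least, breaks this rule. His-tagged TDP-43 low-complexity domain, taken from powder into weak phosphate, forms fusing droplets at 40 μM and tiny nonfusing ones at 100 μM, and looks clearer at 200 μM than at 100 μM. Your peptide need not follow suit, but it is cheap to find out.

Start by locating the lowest concentration that shows droplets under the microscope. Prepare fresh samples at two, four and eight times that level. Measure each final pH with a microelectrode and match them, since residual purification acid could shift a dilute buffer. Image all samples at the same age, recording droplet diameter and whether touching droplets merge. Keep turbidity as a supporting measurement.

Whenever a sample is clear or will not fuse, examine a weaker one before using more peptide. Then take the concentration with the best size and fusion into the lactase loading experiments.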